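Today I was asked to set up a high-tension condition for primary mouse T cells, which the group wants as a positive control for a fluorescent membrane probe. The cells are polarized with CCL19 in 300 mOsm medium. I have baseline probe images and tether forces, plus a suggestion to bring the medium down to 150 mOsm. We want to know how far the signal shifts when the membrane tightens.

My control is only positive if tension actually rises. Cells can compensate for dilution, and then a perfectly good probe would look dead. In stimulated HL-60 cells, I would expect steady force and polarity at half osmolarity, with higher force and lost polarity at 70 mOsm. That picture rests on little data and isn't shared by every lab, so T cells need their own dose series.

I'll try 150, 100 and 75 mOsm, which take one, two and three volumes of water containing matched CCL19. If leading edges remain, I'll suspect compensation.

For each cell I need a baseline pull and another roughly five minutes after dilution. I'll touch down with a concanavalin A-coated cantilever at 100 pN for 5–10 seconds, withdraw 10 µm, and wait for the breakage step, F. Multiple steps or lifetimes beyond 15 seconds disqualify a trace.

I'll adopt the weakest shock that reliably increases F. The probe signal then gets plotted against apparent tension, F²/(8π²B), provisionally taking bending rigidity B as 2.7 × 10⁻¹⁹ J.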